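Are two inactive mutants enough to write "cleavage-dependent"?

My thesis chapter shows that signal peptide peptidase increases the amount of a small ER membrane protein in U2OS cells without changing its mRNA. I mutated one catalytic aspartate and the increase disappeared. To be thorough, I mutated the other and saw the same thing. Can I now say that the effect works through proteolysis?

Best answer: So far, you can say only that both residues are required. They may also help grip and protect your uncleaved protein, in which case the second mutant repeats the first one's ambiguity.

Disable the enzyme another way, through its PAL motif, keeping the aspartates. Verify normal expression and localization, and inactivity on an established substrate. Then measure abundance and co-immunoprecipitation, corrected for recovered target, for every construct. A preserved increase means cutting is unnecessary. If all inactive versions lose the increase yet bind, proteolysis is favored. Losing both settles nothing.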